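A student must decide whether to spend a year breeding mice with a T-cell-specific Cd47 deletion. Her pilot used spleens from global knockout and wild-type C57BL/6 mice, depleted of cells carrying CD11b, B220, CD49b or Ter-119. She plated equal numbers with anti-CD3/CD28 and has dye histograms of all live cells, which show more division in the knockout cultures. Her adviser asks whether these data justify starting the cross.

**1. Does the pilot establish a T-cell phenotype worth breeding for?**

It does not yet. Immature NK cells without CD49b, CD11b or B220 survive this depletion. Global knockouts have more of them, and theirs divide more in stimulated cultures. A T-cell-specific deletion might therefore reproduce none of the difference.

**2. How could identical T cells give different histograms?**

The overall divided fraction is (1 − f) × T + f × C. Here f is the contaminant fraction at harvest, while T and C are the divided fractions of T cells and contaminants. Raising C raises the total, as does raising f whenever C exceeds T. The real size of this error is not established, so she must measure it.

**3. What should she do before committing?**

She should repeat the pilot, staining both genotypes for CD3, CD4, CD8 and NK1.1 before labeling and at harvest. She should seed the target T-cell number divided by the CD3+ fraction and score division in NK1.1-negative CD4+ and CD8+ cells. A difference that also persists in sorted T cells would support the cross.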